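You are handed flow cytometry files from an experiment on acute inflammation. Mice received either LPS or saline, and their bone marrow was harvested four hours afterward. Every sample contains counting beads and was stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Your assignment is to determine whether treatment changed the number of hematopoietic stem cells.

**1. Many people would first swap Sca-1 for CD201. What would happen?**

They would see false depletion, because stem cells lose much of their CD201 expression by this time.

**2. What should you count?**

Count live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets identically in both groups, normalize to beads, and give CD201 results separately.

**3. Which pattern indicates changed expression without cell loss?**

Positive cells decrease, negative cells increase, and their sum stays level. Confirm this in your files, because evidence for stable totals is sparse and may not extend across doses or strains.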